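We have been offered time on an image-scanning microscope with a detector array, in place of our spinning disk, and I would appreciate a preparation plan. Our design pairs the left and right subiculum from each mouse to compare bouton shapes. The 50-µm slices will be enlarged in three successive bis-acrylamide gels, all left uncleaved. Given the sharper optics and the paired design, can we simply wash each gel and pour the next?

Quench between the gels for both hemispheres. The detector records whatever shape the gel gives a bouton, and pairing does not cancel local distortions that differ from slice to slice. Your specimen is still mouse brain in stacked, intact bis-acrylamide networks, where quenching improves how faithfully the tissue enlarges. That assessment reflects practice at the bench and lacks a formal numerical comparison.

Simple washing also leaves behind dangling vinyl groups, which are part of the old network and can be drawn into the new one.

Take the left and right samples through the schedule together. Once they are denatured and about fourfold expanded, move them to a monomer-free solution of 0.2% TEMED and 0.2% ammonium persulfate in ultrapure water. Hold them at 37 °C for 2.5 hours on a slow shaker. Change to plain water for 30 minutes at 37 °C, and wash once more at room temperature. Form the stabilizing gel, wash it, and repeat that entire treatment before the final casting. Add seven hours to your preparation and book the microscope accordingly.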